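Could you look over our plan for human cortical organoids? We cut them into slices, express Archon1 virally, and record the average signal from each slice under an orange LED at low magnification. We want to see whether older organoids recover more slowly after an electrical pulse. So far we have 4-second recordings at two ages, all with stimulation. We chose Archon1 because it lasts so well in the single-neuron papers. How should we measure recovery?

Most people would normalize to the first frames and time the return to that level. Here a sinking baseline could make recovery look faster and create an undershoot. The endurance of single neurons under strong lasers does not carry over to LED-lit tissue averages. Allow for a loss of several percent per recording, potentially more than the response itself and more than ArcLightD would show. That expectation rests on limited brain slice evidence, so test it in organoids.

1. Collect pulse-free recordings in each field, with the same light and duration. Your existing movies lack this reference.
2. Before smoothing, calculate 100 × (F_start − F_end) / F_start, and note starting brightness and absolute loss.
3. Image untransduced slices at both ages. Fading autofluorescence is a possible cause, and it could change with age.
4. Subtract the pulse-free trace from the evoked trace and divide by resting fluorescence.
5. Verify that this flattens a further pulse-free recording.

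Then measure the time to fall to 37% of peak, disregarding slow components no larger than the residual.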